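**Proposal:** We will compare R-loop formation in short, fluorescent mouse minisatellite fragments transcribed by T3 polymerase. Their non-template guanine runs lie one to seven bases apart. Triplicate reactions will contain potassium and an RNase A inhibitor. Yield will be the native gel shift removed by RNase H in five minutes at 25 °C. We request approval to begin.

**Review:** Stray ribonuclease is the customary objection, but your inhibitor covers the usual culprit.

My concern is that one criterion must capture differently folded products, and whichever fails it will be recorded as never having formed. Structural biologists risk this when they dismiss β-sheets for want of one scattering peak, which some true sheets lack.

Your closely spaced runs should favour stable G-quadruplexes, so those fragments could be wrongly ranked last. R-loops with such folds can be incompletely digested under these mild conditions. That finding comes from T7 reactions and isn't universal among labs, so please test your fragments with time courses at 25 and 37 °C.

Before starting, redefine yield as the combined R-loop bands divided by total DNA signal in the undigested lane. Counted bands should disappear when ITP plus GMP replaces GTP and run above a quadruplex-only marker. If there are two, 7-deaza-GTP plus GMP should remove only the slower.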